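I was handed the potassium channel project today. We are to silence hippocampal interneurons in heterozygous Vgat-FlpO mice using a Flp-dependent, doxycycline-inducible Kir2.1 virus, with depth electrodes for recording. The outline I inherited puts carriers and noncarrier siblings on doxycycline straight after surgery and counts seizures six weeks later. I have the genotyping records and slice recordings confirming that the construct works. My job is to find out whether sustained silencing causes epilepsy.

Carriers of this allele can seize after virus injection and electrode implantation even when no cells have been deliberately killed or silenced. If I follow the outline, every silenced mouse will be a carrier and every control a noncarrier, and I will not know which difference mattered. With ablation, late seizure rates can resemble those of untreated carriers, so I cannot trust a late snapshot of silencing either.

I should be prepared for something like half my carriers to seize anyway. That is a loose guide from one colony with cortical electrodes, and the cause is uncertain. I need the figure for our mice and our depth probes.

So the essential change is to randomize carrier siblings. One group gets the channel and doxycycline, another gets the channel and plain food, and a third gets a reporter and doxycycline. Surgery will be identical. I will tabulate any noncarriers separately.

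Next, doxycycline has to wait. I will give the mice two weeks to recover and then take at least seven days of uninterrupted video-EEG. I must also check for leaky channel expression, which would spoil that baseline. The chance of an empty record is exp(−rT) for daily rate r over T days. At 0.1 seizures a day, a week comes up empty about half the time, and clustering makes that worse. I will record longer if events are sparse.

Then I will record through induction and all six weeks, keeping the weeks separate so an early surge stays visible. For each mouse, I will compute seizures per day minus its own baseline. My estimate is the average of those changes in silenced carriers minus the average in control carriers. I will also look for drift in the controls and plot response against baseline.

If seizures predate induction, the most I can write is that silencing worsened epilepsy. I will log prolonged early seizures too, since they could help drive the later ones.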